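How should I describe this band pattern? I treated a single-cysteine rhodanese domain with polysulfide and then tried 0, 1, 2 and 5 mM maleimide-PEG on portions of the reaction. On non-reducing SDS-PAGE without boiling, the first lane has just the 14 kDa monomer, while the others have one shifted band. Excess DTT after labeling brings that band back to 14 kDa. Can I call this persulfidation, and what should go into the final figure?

Your 0 mM lane shows that the polysulfide-treated protein is monomeric before any label touches it. A reversible shift becomes misleading when polysulfide has joined two chains through a sulfur bridge, which can break during labeling and leave PEGylated monomer. You have no such dimer, and a lone cysteine cannot form a bridge within its own chain. The standard interpretation therefore holds, and your result supports a persulfide or a longer sulfur chain.

For the final figure, carry on with the normal workflow.

1. Set up reduced, oxidized and polysulfide-treated protein. Keep your working conditions, or use 20 µM protein at pH 8 with 1 mM DTT, 5 mM CuCl₂ or 0.5 mM polysulfide, respectively, for 15 minutes at 30 °C. A cysteine-free mutant will show whether labeling depends on the cysteine.
2. Choose the lowest maleimide-PEG concentration that labels fully, remembering that DTT in the reduced control also consumes maleimide. Present each condition without label, with label, and with label followed by excess DTT.
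3. Load everything on one non-reducing gel, unboiled as before. Crosslinking is dimer signal divided by dimer plus monomer signal in the unlabeled lane, which for your treated sample is simply undetectable.
4. Compare the responses to DTT. The reduced control should retain its PEG, because an ordinary thiol forms a thioether. The treated protein releases PEG because the attachment includes a reducible sulfur-sulfur bond. Any copper-induced dimer that survives labeling but disappears with DTT is consistent with a disulfide.
5. To count the sulfurs, record intact masses with and without iodoacetamide, spanning monomer and dimer masses. A trapped persulfide is 89 Da heavier than the unmodified protein, comprising 32 Da of sulfur and 57 Da from alkylation. Further steps of 32 Da indicate longer chains.

You can already write, "The treated domain remained monomeric and formed a DTT-reversible PEG adduct, supporting a cysteine persulfide or longer sulfur chain."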